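Dear student,

"No particles, so no use" is an easy verdict on a vaccine antigen fused to a self-assembling peptide. Yet a fusion that looks unassembled by light scattering can provoke far more antibody than the antigen alone, perhaps because it assembles loosely in tissue. When we insist on a sign that the obvious successes show, we lose the quieter successes without learning that they existed.

That brings me to your project.

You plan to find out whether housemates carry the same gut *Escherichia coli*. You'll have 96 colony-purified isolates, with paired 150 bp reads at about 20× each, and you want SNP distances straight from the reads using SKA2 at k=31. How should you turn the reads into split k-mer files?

That step decides which observations are believed, and a rule of belief suited to plentiful data will dismiss much that is true in sparse data. Where the vaccine screen asks for particles, SKA2 by default asks for five occurrences of a k-mer. Read ends and quality filtering leave many of your real k-mers short of that. You could lose most of your SNPs and infer sharing between people whose strains differ.

The vaccine researcher can abolish the size requirement, but you need some minimum to keep errors out. So run `ska cov` at k=31, making sure to include your shallowest isolates. Look at the fitted cutoff and at the histogram's trough, which is the more sensitive guide at low depth. Give your choice to `ska build` as `--min-count`. I expect 3, which should find about 90% of the SNPs between closely related isolates, though a smaller share between distant strains. Then check with `ska nk` that each total is near the genome size, since a shortfall suggests dropout and an excess suggests errors or contamination.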